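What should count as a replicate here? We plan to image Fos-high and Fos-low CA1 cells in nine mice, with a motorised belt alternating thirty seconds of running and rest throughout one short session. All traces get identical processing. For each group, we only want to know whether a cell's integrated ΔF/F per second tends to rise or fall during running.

Best answer: Bleaching would be most people's concern, but your rapid alternation spreads it across both conditions.

I paused instead at two cell classes sharing one readout, since a score with a second ingredient can create or erase group differences. Merged habitat maps, for instance, score forest lower wherever their sources disagree, making species there appear to avoid it. Likewise, Fos-induced CA1 cells give less calcium signal per spike in slices, so imaging probably undercounts them, and apparent equality with Fos-low cells suggests more or differently patterned firing.

That matters when one group's level is set against the other's. You are comparing each cell with itself and asking only for the sign. Shrinking its running and resting signals alike can't reverse their order.

Keep your processing. Take running minus rest for each cell, average by group within each mouse, and test each group with the nine mice as replicates.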